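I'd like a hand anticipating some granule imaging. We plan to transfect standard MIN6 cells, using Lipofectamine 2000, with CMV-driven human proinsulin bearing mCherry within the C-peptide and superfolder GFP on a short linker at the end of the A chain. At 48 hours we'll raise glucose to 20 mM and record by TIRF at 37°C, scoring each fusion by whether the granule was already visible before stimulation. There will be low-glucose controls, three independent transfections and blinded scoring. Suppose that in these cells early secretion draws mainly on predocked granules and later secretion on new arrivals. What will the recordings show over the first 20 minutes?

I'll start with the tags, because they determine what counts as visible. Granule acidity dims superfolder GFP, so a docked granule could be missed in green, flash on fusion and be mistaken for a newcomer. That would matter if many resting granules fell below detection, but mCherry remains bright at granule pH and marks the same granules. With both channels recorded, misclassification should be minor. The bulky tags may also leave at different rates, so a lingering red spot would not mean that fusion had failed.

Next I consider the construct and its delivery. CMV-driven expression of a doubly tagged proinsulin can leave some protein in the ER, and Lipofectamine can stress cells. Superfolder GFP folds well in the secretory pathway, though, and the lipid exposure is long past by imaging. I would expect some unusable, very bright cells and enough moderate expressers with distinct granules. That affects yield more than the order of events.

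Transient expression also labels only recently made granules. If the docked pool were almost entirely older and unlabelled, I would miss the early phase. But granules form and reach the membrane within hours, so 48 hours should populate that pool well in these dividing cells. Glass, warm buffer and modest illumination give me no particular reason to expect a reversal either.

I therefore expect the recordings to show the supposed progression. After a lag of roughly a minute or two, fusions during the first five minutes or so should come mainly from spots visible before stimulation, typically as a green flash followed by dispersal. Over the remaining period, events should continue at a lower rate and come increasingly from granules that arrived after glucose was raised. Low-glucose dishes should show few events. I would score prior presence in red and fusion in green, allowing for a less sharp early peak than in primary islets.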